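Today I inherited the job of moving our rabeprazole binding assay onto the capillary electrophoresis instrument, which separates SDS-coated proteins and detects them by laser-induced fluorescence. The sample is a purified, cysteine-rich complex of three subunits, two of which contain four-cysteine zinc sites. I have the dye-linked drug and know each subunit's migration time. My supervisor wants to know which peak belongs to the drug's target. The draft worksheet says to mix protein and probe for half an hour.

That half hour would let free thiols strip or relocate the disulfide-linked dye, and a capillary cannot reveal where it started. I need N-ethylmaleimide there first, since it caps those thiols while largely sparing the probe-reactive zinc ligands. I will pretreat for 10 minutes, leave it in, label with 1 µM probe for 2.5 minutes, and separate immediately in non-reducing SDS buffer. Because the benefit is little tested and excess reagent harms zinc sites, I will try 0, 1, 10 and 50 mM, keeping the lowest that yields a clean, selective peak.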